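Does a bigger dose always give at least as big an effect? My reading says no. An ethanolic plant extract can make intestinal cells leak at low concentrations and appear to spare them at high ones. Possibly the damaging ingredients fall out of solution when there is more of them.

Then there are detergent-like molecules, whose binding to bacterial lipids is reported by a dye that they push off. Beyond a certain dose the light drops again, probably because the dye gets caught in mixed micelles. Both curves have a far side, where less material would give more response.

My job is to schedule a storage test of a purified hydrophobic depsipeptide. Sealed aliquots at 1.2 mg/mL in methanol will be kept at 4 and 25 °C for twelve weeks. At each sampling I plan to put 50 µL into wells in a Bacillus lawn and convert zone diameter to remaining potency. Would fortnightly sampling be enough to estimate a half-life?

Before choosing dates, I notice that I'd be tracking a water-shy compound at a single high concentration. On the far side of a humped curve, losing material looks like gaining activity. My zones are the equivalent of the leakage or the light, and 60 µg per well could be on that side. Fresh peptide might look dead and then seem to improve as it decays. No schedule would rescue that half-life.

These peptides can give their best zone at a few micrograms and nothing at ten times more, though the evidence is slim and the reason unknown. So I'll first run fresh stock at 0.06, 0.6, 6 and 60 µg, in 50 µL each, and define both ends of activity with twofold steps. Then I can start fortnightly, diluting every sample onto the rising part and fitting only standards from that part.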